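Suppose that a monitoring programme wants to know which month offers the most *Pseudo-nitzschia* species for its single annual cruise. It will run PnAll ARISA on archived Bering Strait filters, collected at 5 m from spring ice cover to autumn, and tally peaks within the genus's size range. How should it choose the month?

The schedule rests on one marker's claim to exclusivity. In unfamiliar settings, markers often pick up other populations and swell the count. Retinal cultures show this: after a loss of blood supply, migrating support cells take a "neuronal" stain and can pass for regrowing nerve fibres.

Here the extra population is *Fragilariopsis oceanica*, a common Arctic diatom that PnAll also amplifies. Its 190 bp peak survives size filtering and turns two species into three. Because it favours cold, salty water, the tally could book the ship too early.

Classify the peaks before ranking months. Calibrate sizes against sequenced products, exclude 190 bp, and count confirmed species only, treating 150 and 151 bp as one *P. seriata*. Unidentified peaks may be other polar genera, so add them only to an upper estimate, and sequence any that would change the chosen month.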